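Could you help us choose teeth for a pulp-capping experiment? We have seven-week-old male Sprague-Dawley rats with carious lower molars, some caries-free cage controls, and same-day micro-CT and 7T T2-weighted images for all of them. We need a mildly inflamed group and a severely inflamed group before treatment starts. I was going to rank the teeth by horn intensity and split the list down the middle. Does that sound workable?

That ranking could put your worst teeth in the mild group, because severe inflammation at an exposure appears dark. Sort by pattern instead.

Use your controls to outline normal horn brightness, which almost every sound molar shows. Set aside carious teeth matching that outline, since only histology can tell whether they have early pulpitis. Label teeth with wider coronal brightness across neighboring slices as probably having spreading inflammation, without expecting a higher peak. Label those with a dark zone around an exposure as probably severe. This scheme is unvalidated, so section a few teeth from each group first.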